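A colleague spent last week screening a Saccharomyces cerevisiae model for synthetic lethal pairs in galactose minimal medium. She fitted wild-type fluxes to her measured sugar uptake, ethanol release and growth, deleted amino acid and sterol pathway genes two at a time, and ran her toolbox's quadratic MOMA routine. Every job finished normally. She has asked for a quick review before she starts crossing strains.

Most people would reach for MOMA first, as she did, and perhaps confirm it with the linear version. Both share a weakness, however. A sterol reaction written with hundredfold smaller coefficients carries a hundredfold larger flux, so the solver works harder to preserve it, although the chemistry is identical. Such choices can flip lethality in either direction, and the discrepancies build up in double deletions.

I recommend rerunning with Minimization of Metabolites Balance. She should split reversible reactions into nonnegative directions in the matrix S and reference w, then calculate turnover, tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, for all intracellular metabolites, cofactors too. Minimizing Σₘ|tₘ(v) − tₘ(w)| under mass balance, bounds and deletions removes the scale dependence. Before reading biomass flux, she can settle ties with Σ|vᵢ − wᵢ|/|wᵢ| over nonzero references.

Rescaling some reactions, with bounds and references adjusted inversely, should then leave growth untouched. She should also run growth-maximizing flux balance analysis. Evidence on accuracy is limited, both methods will miss most real interactions, and her crosses remain the test.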